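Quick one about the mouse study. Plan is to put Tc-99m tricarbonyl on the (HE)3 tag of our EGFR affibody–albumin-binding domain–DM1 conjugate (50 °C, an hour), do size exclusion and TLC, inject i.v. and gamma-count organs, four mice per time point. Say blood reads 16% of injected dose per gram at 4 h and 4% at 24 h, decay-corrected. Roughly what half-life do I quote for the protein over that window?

The blood value falls from 16 to 4% of injected dose per gram, which is two halvings in 20 hours. Whether that describes the protein depends on what the molecule goes through before it is counted.

It first spends an hour at 50 °C. Affibody and albumin-binding domains are small helical bundles that generally tolerate this and refold readily, so lasting damage is unlikely. Size exclusion then removes unbound technetium, and TLC checks what remains. Within moments of injection, the conjugate binds albumin, which largely protects it from kidney filtration.

For the following hours, the label encounters histidine, cysteine and plasma proteins that could compete for it. However, technetium(I) tricarbonyl is kinetically inert once coordinated by a histidine-containing tag, and free plasma histidine is only around 0.1 mM. To turn a true half-life of 15 hours into an apparent 10, over a third of the circulating protein would have to lose its label during this window, with that label then clearing. Such loss is unlikely for this chemistry. Conjugate taken up by cells is degraded, but its label mostly stays there or is excreted, so blood counts should mainly represent circulating protein.

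Meanwhile, the molecule is still spreading into tissue fluid and may be captured by EGFR, particularly in the liver. These are real losses from blood and belong in the measurement, although they mean that the slope need not equal the terminal elimination rate.

The figure to quote is an apparent blood half-life of about 10 hours between 4 and 24 hours, calculated as 20 h × ln 2 / ln(16/4) and described as a two-point estimate for the radiolabelled protein. The values are already decay-corrected, so no further adjustment for the six-hour physical half-life of technetium-99m is needed.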